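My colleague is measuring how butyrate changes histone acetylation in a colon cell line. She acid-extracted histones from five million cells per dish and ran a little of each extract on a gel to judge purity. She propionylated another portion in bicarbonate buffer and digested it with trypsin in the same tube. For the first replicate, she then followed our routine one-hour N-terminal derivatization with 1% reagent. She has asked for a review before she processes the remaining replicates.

Her routine is appropriate, and she should continue with it. Labeling with 1% phenyl isocyanate (PIC) for 60 minutes falls short when peptides have been extracted from an in-gel digest. Those samples call for a 5% stock and 90 minutes. Her gel served only to inspect purity, and the portion being measured was digested in solution. Nothing establishes that a clean digest of this kind needs the stronger treatment.

She can finish the other replicates as follows.

1. Concentrate each digest to less than 3 µl and make it up to 9 µl with water. Add 1 µl of 1 M triethylammonium bicarbonate so that the pH is 8.5.
2. Make the 1% stock just before use from 1 µl of PIC and 99 µl of acetonitrile. Handle it in a fume hood, as the vapor is toxic.
3. Pipette 3 µl into each sample, giving about 21 mM PIC, and leave it for 60 minutes at 37 °C.
4. Acidify with 8 µl of 1% trifluoroacetic acid, lower the acetonitrile content by dilution, and desalt.
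5. Run a gradient suited to the more hydrophobic products. A reasonable start is 50 minutes from 10% to 45% solvent B, made of 80% acetonitrile and 0.1% formic acid.
6. As ordinary quality control, keep N-terminal PIC (+119.0371 Da) variable in the search so that unreacted peptides remain visible. Divide labeled area by combined labeled and unlabeled area for a few abundant peptides.

That ratio is useful for comparing replicates, although unequal ionization and the loss of short unlabeled peptides keep it from being an absolute yield. If a sample looks poor, pH and reagent age are the first things to examine. Five million cells is ample starting material, including for the peptide carrying H3K27 and H3K36, and there is no reason here to repeat the first replicate.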